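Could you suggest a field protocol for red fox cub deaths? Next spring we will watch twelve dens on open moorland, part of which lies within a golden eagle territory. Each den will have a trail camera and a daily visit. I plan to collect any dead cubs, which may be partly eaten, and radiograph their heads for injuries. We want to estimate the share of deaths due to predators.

Your radiographs stop at the head. Eagles reportedly pierce red fox skulls, but some captive Arctic foxes they kill have punctured necks and shoulders with unpierced skulls, and some have feathers in the mouth. Whether wild cubs show this is unknown, which makes it worth checking.

Keep the imaging, then open each mouth and save any feathers for identification. Skin the nape and shoulders, looking for punctures and surrounding damage. Feathers alone cannot prove a kill, since scavengers might leave them. Assign causes from wounds, tracks and photographs, and enter unsupported cases as undetermined.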